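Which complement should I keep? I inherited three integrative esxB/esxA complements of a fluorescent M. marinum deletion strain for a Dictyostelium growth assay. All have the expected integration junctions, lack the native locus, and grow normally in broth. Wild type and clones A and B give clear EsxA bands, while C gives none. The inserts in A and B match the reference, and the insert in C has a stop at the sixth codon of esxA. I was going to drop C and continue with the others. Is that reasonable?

The stop at the sixth codon settles it, and you should drop C.

An empty EsxA lane can mislead when the clone is genetically correct. Such a clone may make too little protein for the antibody to detect and still grow about as well as wild type in amoebae. That explanation requires a gene capable of producing EsxA. Clone C has a reading frame that ends almost immediately and no native copy to supply the protein, so the ordinary reading of your blot is right. Proceed as you intended.

1. Record the insert mutation as the reason for excluding C. Longer exposures would not change that decision.

2. Commit to A and B before infecting, and report both whatever happens. This prevents you from picking a control because it gave the answer you wanted.

3. Describe their expression by probing lysates and culture filtrates for EsxA and EsxB. Include the deletion mutant so that you can recognize background bands.

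4. Infect Dictyostelium with A, B, wild type, and the mutant in parallel, checking that starting loads are similar. Follow bacterial fluorescence for about 72 hours at 25°C in at least three independent experiments.

5. Normalize each curve to its initial value. Using fold change at a time chosen in advance, calculate (complement − mutant)/(wild type − mutant). Zero means no rescue and one means full rescue. Estimate uncertainty from the variation between experiments.

6. Accept a clone if it reproducibly outgrows the mutant and approaches wild type. If either fails, examine the envelope lipid PDIM by thin-layer chromatography. Hemolysis cannot substitute for this, because bacteria lacking PDIM can lyse red cells normally and still grow poorly in amoebae.

Successful rescue will support a claim about intracellular growth. If your conclusions also depend on normal secretion or vacuole damage, measure those directly.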